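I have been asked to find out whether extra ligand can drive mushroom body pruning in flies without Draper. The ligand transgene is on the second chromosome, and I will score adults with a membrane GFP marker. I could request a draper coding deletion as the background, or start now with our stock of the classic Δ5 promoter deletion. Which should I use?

The word "without" carries this whole experiment, and one option merely turns production down. A reduced supply can still support a large response, especially when it is stimulated hard. I recall that an overexpressed adrenaline receptor with a supposedly uncoupling mutation still gives a sizeable calcium signal, probably because amplification makes a few surface receptors enough.

In my flies, any leftover Draper could answer the added ligand. Pruning would look independent of Draper, and I would go searching for a bypass receptor that might not exist.

I will request the deletion. Despite its reputation as a null, Δ5 retains Draper protein, and most of its mushroom bodies prune normally even without added ligand. A coding null gives a fully penetrant defect. I will confirm protein loss in pupal brains, then compare null flies with and without the transgene, alongside wild type and Δ5. Only pruning restored in the verified null would send me after another receptor.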